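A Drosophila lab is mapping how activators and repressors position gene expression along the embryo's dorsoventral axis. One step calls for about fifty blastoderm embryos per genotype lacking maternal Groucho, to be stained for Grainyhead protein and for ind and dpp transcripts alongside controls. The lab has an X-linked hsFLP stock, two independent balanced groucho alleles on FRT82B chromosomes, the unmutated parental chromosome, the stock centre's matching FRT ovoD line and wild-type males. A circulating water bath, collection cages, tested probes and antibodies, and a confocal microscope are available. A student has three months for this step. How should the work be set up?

Removing maternal Groucho calls for germline clones, and the available stocks suit the dominant female sterile method. Females carrying FRT82B groucho over FRT82B ovoD should lay only when recombination has removed ovoD, leaving a homozygous mutant germline. Wild-type fathers are acceptable because zygotic expression is unlikely to replace the maternal supply by blastoderm. Two alleles and the parental chromosome cover linked mutations and heat-shock effects.

Egg supply will probably be modest, but fifty staged embryos is a small demand. A hundred or so females per genotype should suffice, and fixed collections can be pooled. Much harsher heat shocks would risk trading extra clones for dead larvae, particularly as somatic clones also form.

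The low yield does mean that a few normally fertile females could supply most of a cage's eggs. This matters because hsFLP must first be introduced, and ovoD passes only through males. The quickest cross produces sons with ovoD over an unmarked third chromosome. Half their non-balancer daughters would then lack ovoD and lay abundant embryos containing Groucho. Eye colour might distinguish them, but that depends on the other stocks' markers. Keeping ovoD over a balancer removes the ambiguity, and the four generations required take about seven weeks, leaving five or six for collection and imaging.

The standard method should therefore go ahead with balanced males. Two generations bring a third-chromosome balancer, marked differently from that in the ovoD stock, into homozygous hsFLP females. These are crossed to ovoD males, and sons carrying only the maternal balancer are mated to virgins of each groucho allele and the parental line. Successive broods receive two hours at 37 °C on two consecutive days during the second and third larval instars. Non-balancer daughters are caged with wild-type males, and embryos aged two to four hours at 25 °C are fixed, pooled and stained alongside the parental-clone controls.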